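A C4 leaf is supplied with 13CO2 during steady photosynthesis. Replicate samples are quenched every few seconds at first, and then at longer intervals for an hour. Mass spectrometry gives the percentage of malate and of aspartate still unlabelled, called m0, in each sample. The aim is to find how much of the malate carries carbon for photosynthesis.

Let a fraction f of malate be photosynthetic. Assume it labels like aspartate, which shares its precursor and is almost wholly active. For the first 20 s, other malate remains essentially unlabelled, so:

malate m0 = 100(1 − f) + f × aspartate m0.

Regressing malate m0 on aspartate m0 across individual 0–20 s samples therefore gives the active percentage as 100 minus the intercept.

Eventually a slow, non-photosynthetic fraction s can label too, making the labelled plateau 100(f + s), an upper bound. Findings vary and s may be small, so compare both estimates in your leaves.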